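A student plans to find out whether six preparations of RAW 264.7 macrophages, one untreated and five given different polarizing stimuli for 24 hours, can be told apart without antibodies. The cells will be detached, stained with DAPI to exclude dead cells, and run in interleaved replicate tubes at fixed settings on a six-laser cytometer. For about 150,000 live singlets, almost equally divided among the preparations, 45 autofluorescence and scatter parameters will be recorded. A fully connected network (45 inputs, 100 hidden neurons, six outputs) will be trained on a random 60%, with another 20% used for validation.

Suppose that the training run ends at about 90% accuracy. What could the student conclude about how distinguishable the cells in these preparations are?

Let's first ask what the 90% was measured on. If it is training accuracy, it could include memorisation. We have about 5,200 weights and biases fitted to 90,000 cells, or roughly 17 cells per parameter, so we would expect a gap of at most a few points on unseen cells. Memorisation could hardly account for the distance from chance, which is about 17%. We also have 30,000 validation cells and another 30,000 unused cells with which to fix the exact figure.

Next we ask what differs between the tubes besides the cells. Instrument drift could label a preparation if each were run in its own block, because a random split would share that artefact between training and testing. Here the settings are fixed and replicate tubes are interleaved, so drift is spread across the classes. It would have to track preparation through that interleaving and rival the cell-to-cell variation, which is unlikely. DAPI goes into every tube and the positive cells are excluded, so outright death is also an unlikely basis for separating six classes.

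Finally, we have one preparation per condition, so anything peculiar to a culture, such as its density or response to detachment, travels with its stimulus and does not cancel. That could matter if we claimed a general signature of polarization. Our question, though, is whether these particular preparations differ, and such differences are real properties of their cells.

We can conclude that these six preparations are readily distinguishable without antibodies, with roughly nine in ten live cells assigned correctly from autofluorescence and scatter. The student should quote the accuracy on the untouched 20%, which will probably be at or slightly below 90%, and use its confusion matrix to show which preparations overlap. Extending the claim to new cultures would take independent experiments.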